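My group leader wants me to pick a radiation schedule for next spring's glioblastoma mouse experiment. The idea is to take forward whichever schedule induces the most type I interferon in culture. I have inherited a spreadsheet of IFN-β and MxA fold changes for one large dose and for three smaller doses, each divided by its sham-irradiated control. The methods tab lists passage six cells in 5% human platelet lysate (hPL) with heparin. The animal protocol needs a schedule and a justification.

Before committing animals, I need to know what those sham values represent. Platelet lysate can switch on IRF3, IFN-β and MxA by itself. A high baseline would compress both schedules' fold changes, while priming might exaggerate a response. The spreadsheet cannot show either, because everything grew in hPL. Halving the lysate would not assure me of resting cells.

The evidence is only one line and one product used with heparin, so I will test ours. I will thaw early cells in their familiar medium, then split them into hPL and heparin-free 10% fetal bovine serum (FBS). After three passages, which is a guess, I will compare unirradiated hPL, FBS, and FBS plus heparin cultures at equal density and our harvest times. I will measure phospho-STAT1 and both transcripts in three independent cultures, calculating 2^(−ΔΔCt) against FBS sham throughout.

If FBS stays high, I will adapt longer. Once it is low and stable, and interferon and transfected poly(I:C) both work, I will repeat both schedules in FBS and choose from those data.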